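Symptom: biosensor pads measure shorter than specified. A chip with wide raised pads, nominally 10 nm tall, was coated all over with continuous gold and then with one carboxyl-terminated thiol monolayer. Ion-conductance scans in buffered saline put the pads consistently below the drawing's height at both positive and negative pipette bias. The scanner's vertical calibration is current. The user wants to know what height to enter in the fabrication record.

Enter the measured height. Surface charge distorts this kind of measurement when a feature and its surroundings carry different charge densities, as an organic patch on an uncoated support often does. The probe then keeps a different clearance over each, and combining opposite biases does not remove the mismatch.

On this chip, the same monolayer covers both the pads and the floor. It is charged, but equally so on both levels, and the clearance drops out of the step. No standoff modelling or additional microscopy is needed on that account.

Use the normal procedure. Fit the background plane to the floor only, because including the pads in line flattening can shrink or distort them. Measure from the flat centre of each pad to the nearby floor, staying clear of the edges. Pool the two polarities and report the mean and spread over several pads.

If the shortfall remains after proper levelling, accept that the finished pads are lower than designed, and review the etching or deposition step that formed them.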